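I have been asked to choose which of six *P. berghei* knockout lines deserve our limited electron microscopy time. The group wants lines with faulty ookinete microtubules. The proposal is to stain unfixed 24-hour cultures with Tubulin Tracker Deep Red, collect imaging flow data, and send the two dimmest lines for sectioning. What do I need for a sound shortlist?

My ranking will mean little unless the dye gets inside. A mature ookinete's membrane limits its access, so even wild type can look empty, and I could spend the microscope booking on perfectly normal microtubules.

I'll therefore expose every line, alongside wild type, to 250 µg/mL lysophosphatidylcholine for 2 minutes and wash. Then I'll add the tracker at 1:2000 with Cy3 anti-P25 for 45 minutes at room temperature. Since labs don't all see the same thing, my first run needs a wild-type culture split into treated and untreated halves, plus 4-hour zygotes to show that the dye works. Labeling in the untreated half would let me drop the treatment.

I'll gate on P25 regardless of tubulin signal and retain round cells, which may be the very mutants we want. Only some cells will label after treatment, so I'll record that fraction for each line. Brightness still partly reflects entry, which rules out simply picking the dimmest two. I'll shortlist lines whose labeled cells show abnormal patterns and let electron microscopy establish whether the defects are real.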